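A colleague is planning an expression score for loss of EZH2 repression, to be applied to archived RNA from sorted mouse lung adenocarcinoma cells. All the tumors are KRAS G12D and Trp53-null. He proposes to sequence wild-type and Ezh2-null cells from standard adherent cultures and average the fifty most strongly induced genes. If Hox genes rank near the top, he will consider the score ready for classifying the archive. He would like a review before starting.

The score needs a different source of genes. In this model, Hox genes respond to Ezh2 deletion in monolayers and stay silent in tumoroids and tumors. Many other signatures shift one way in monolayers and the opposite way in tumors. His average could therefore combine genes that never move in the archive with genes that move backward, making a null tumor look intact. Prominent Hox hits would offer no protection against that error.

The most important revision is to derive the list from tumoroids checked against freshly sorted tumor cells of known genotype. For the tumoroids, he should begin with around 5000 cells in each 24-well Transwell insert, suspended in supplemented DMEM/F-12 mixed 1:1 with growth factor-reduced Matrigel. The lower chamber takes 500 µL of medium, renewed on alternate days for 10–14 days. Excision should be confirmed by PCR. These cultures are more difficult to expand, but they resemble tumors more closely.

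He should then calculate null-versus-wild-type changes for each material separately and intersect the upregulated genes, requiring an FDR below 0.05 and a log fold change above 0.5 in each. Foxp2 is the appropriate positive control, because its induction holds across monolayers, tumoroids and tumors.

To connect the survivors to EZH2's activity, he should perform spike-in-normalized H3K27me3 ChIP and retain genes whose signal falls by half or more. Re-expressing wild-type or catalytically inactive EZH2 then shows which of them need the working enzyme for repression.

The intersection will be only a handful of genes, so the quota of fifty should go. I recommend that he build the score from that short, validated set, with Foxp2 induction replacing Hox induction as his acceptance check for the sequencing.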